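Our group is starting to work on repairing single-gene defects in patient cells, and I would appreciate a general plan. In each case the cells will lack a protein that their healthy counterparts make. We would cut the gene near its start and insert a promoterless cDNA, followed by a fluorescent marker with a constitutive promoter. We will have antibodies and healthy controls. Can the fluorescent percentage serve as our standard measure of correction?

Your marker brings its own promoter, but your cDNA borrows the gene's, so one can work while the other fails. This happens at SH2D1A in patient T cells, where a promoterless cDNA followed by EFS-driven GFP turns about half the cells green without restoring SAP protein. For that gene, link GFP through P2A, a peptide giving two proteins from one transcript, and omit the internal promoter. This restores SAP.

How widely the failure occurs remains an open question, so pilot each other gene in the deficient cells, where existing protein cannot hide it. Include donor with nuclease, donor alone, unedited cells and healthy cells. Around day five, measure the marker and stained protein by flow cytometry.

If the marker is similar with donor alone, suspect unintegrated DNA and remeasure later. If it needs nuclease but protein is poor, sort marked cells and run digital PCR from outside the homology arm into the cDNA. Fix the targeting if correct junctions are rare. If they are common, try P2A and restain.

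Accept fluorescence as your measure wherever the two fractions match, require nuclease and come with healthy protein levels per cell.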